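Dear colleague,

A bead a few micrometres wide, pressed into an artery wall, can feel the sugar coat on its cells. But analyse every spot as though it were coated, and bare spots return a short coat too. Pool them, and you underestimate the coat's length while overestimating the cells' stiffness.

Brain imagers meet something similar when they start tissue classification from a standard atlas. The result can lean, apparently toward too much white matter, and averaging many brains preserves some of that bias. In each case, something taken as given distorts what is measured, and more data won't cure it.

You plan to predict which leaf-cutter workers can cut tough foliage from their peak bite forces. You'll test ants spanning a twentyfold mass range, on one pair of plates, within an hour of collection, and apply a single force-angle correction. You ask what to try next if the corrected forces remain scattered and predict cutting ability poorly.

What you have taken as given is that one curve suits every worker. It is your atlas, and it will return a peak for an ant it doesn't describe as readily as the coat model returns a length for a bare cell. If it overcompensates small workers and undercompensates large ones, you will misjudge which can tackle tough leaves.

There is reason to suspect just that. The angle of greatest force probably shifts with size, from around 65° in the smallest workers to 50° in the largest, though this rests on modelling one species. A small ant's wide gape may be close to ideal.

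So try several spacings within each size class, with eight or more ants apiece. Measure each class's jaw anatomy, fit its optimum separately, and only then correct to peak. Before returning to the leaves, plot the residuals against opening angle, where no trend should remain.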